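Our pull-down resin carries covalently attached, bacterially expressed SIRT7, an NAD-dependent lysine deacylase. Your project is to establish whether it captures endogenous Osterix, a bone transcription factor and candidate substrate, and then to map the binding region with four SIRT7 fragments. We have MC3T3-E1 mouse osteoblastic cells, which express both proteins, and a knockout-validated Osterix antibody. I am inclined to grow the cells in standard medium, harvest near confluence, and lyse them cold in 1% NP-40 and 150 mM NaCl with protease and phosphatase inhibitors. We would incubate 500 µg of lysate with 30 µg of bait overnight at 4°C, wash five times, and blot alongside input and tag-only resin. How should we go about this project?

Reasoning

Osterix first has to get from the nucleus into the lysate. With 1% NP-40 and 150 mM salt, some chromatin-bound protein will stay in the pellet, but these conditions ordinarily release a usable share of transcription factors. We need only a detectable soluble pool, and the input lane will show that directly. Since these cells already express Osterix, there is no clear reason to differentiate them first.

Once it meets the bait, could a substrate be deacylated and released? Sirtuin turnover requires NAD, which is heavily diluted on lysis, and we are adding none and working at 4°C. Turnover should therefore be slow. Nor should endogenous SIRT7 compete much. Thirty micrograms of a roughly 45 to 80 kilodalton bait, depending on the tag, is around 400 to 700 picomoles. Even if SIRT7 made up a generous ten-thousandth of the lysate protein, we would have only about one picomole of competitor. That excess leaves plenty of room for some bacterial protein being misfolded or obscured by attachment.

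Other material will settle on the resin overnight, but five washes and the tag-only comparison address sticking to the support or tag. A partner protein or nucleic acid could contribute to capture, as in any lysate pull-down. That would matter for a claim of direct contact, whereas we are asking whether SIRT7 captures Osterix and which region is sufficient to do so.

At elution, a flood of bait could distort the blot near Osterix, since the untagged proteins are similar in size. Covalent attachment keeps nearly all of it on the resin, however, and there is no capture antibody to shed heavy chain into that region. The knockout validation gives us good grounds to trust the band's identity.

Knowing that the band is Osterix does not tell us whether it is acylated, though. Our bait is a deacylase, and the cells contain that same enzyme. Could they have removed the feature it recognizes before we even harvest? If so, slow turnover on the resin would be no help, and we could get a strong input with a nearly empty pull-down from a true substrate.

Nothing in the design tells us how much binding depends on that group. It takes experimental evidence to say that endogenous Osterix tends to bind SIRT7 poorly until its acylated form is allowed to accumulate, and that evidence is limited and only qualitative.

Let's give the living cells 10 mM nicotinamide for 24 hours to inhibit sirtuins, keeping untreated dishes alongside, and otherwise follow your protocol. We should normalize capture to each input in case Osterix levels shift. If treatment improves specific capture, as I think likely but not certain, we can map the four fragments with treated lysate.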